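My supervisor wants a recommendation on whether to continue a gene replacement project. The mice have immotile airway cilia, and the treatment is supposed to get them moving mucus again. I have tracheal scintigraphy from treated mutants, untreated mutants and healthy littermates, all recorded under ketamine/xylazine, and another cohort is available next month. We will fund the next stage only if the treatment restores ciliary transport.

The tempting first move is to subtract the untreated slope from the treated slope and call the remainder rescue. But quiet breathing alone can give untreated mutants about four-fifths of healthy clearance. That contribution also shrinks when cilia work, so it isn't a constant I can remove. We could abandon an effective treatment because the curves barely separate.

I'll hold my recommendation until the next cohort. Each mouse will receive an anesthetic overdose, and as soon as death is confirmed I'll deposit tracer near the bifurcation and image for 15 minutes, keeping the body flat at 37°C. From the early slopes, I'll calculate 100 × mutant/healthy for each mutant group. Untreated animals should sit near zero, so treated clearance convincingly above theirs would support continuing. I can't read that percentage as the fraction of cilia repaired, since proportionality is unestablished.

Reports from different groups don't all agree. Before trusting the answer, I'll use our live scans to verify that death abolishes untreated clearance while largely sparing healthy clearance.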